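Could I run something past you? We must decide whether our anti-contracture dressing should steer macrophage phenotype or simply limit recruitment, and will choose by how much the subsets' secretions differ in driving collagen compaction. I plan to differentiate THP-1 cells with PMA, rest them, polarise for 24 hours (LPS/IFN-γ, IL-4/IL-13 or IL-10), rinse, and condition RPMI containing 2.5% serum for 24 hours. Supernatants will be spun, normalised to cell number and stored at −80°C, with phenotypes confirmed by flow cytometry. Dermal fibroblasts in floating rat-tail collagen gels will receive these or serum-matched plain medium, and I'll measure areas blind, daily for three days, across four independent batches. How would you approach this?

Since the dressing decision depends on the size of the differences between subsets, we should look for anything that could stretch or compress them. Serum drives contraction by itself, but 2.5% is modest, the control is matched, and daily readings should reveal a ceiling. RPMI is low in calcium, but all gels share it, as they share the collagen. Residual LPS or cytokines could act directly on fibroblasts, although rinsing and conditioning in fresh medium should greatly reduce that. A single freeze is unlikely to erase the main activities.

We should also ask when each subset secretes the factors that distinguish it. The response to LPS is rapid and self-limiting, with most TNF-α and much IL-1β released well within the first day. Here we throw that day's medium away and collect from cells that are no longer stimulated. What remains may be largely the steady output common to PMA-treated THP-1 cells. Flow cytometry would show that polarisation happened, but not that its cytokines reached the supernatant. We could thus see three similar compaction curves and choose to limit recruitment because of when we collected.

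We need the early secretions, then, but they come mixed with polarising agents that can alter compaction themselves, so we must tell those two contributions apart.

I would keep the 0–24 hour medium, matched at 2.5% serum, and test it beside the 24–48 hour medium, which will show how much timing matters in your system. I would also give gels each subset's agents alone, after 24 hours of cell-free incubation. Subset differences beyond those of the agents would support steering phenotype, and similarity in the late medium alone should not decide the dressing.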